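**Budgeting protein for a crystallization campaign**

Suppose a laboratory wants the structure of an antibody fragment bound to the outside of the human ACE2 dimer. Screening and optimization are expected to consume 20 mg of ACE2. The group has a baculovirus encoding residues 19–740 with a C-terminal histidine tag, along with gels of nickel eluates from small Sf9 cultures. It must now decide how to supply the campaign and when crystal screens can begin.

Scaling up directly from those eluates would overlook what the protein does. As a zinc carboxypeptidase, ACE2 removes residues from C termini, and its own tag is vulnerable for as long as the culture runs. Secretion proceeds normally, yet much of the product no longer binds nickel. The signature is medium that stains strongly with anti-ACE2 and weakly with anti-His.

The remedy follows from whether the experiment needs catalysis. Locating a surface epitope does not, so the appropriate construct carries T371W, in which tryptophan plugs the substrate pocket and spares the tag. Dimerization and binding away from the pocket are retained.

Culture volume is the required mass divided by the yield. At approximately 10 mg/L, the mutant supplies this campaign from two liters. Wild type protected by 1 mM EDTA from infection provides no more than about 1 mg/L and would demand twenty liters or more. The two measures should not be combined, since EDTA depresses the mutant's yield too. These planning figures may shift with construct and harvest time, so verify yield and antibody binding on a small batch before scheduling screens.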